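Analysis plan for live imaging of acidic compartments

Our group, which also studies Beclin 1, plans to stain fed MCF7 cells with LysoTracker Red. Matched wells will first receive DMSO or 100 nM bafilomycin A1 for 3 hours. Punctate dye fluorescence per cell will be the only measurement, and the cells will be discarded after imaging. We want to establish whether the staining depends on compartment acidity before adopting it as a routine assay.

The comparison of bafilomycin with DMSO is appropriate and will be used as designed. This exposure causes difficulty when treated fed cells serve as the baseline for starvation signaling, because it induces Beclin 1 S90 phosphorylation, including in MCF7 cells expressing Flag-Beclin 1. Our only endpoint is dye retention. Bafilomycin inhibits the vacuolar proton pump and dissipates the acidity that traps LysoTracker, whatever happens to Beclin 1. The control therefore answers our question without starved wells or an antioxidant arm.

The work will follow these steps.

1. We will seed wells at equal density and match the DMSO concentration between treatments. Unstained wells will provide a measure of autofluorescence.
2. We will add the same concentration of dye to both groups for the final 30 minutes of treatment. Bafilomycin will remain in the treated wells during staining and imaging so that the pump stays inhibited.
3. We will choose acquisition settings that avoid saturation in the DMSO wells and hold them constant. Cells will be imaged live, at matched times after staining.
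4. We will select fields and outline cells in transmitted light, so that dim cells are as likely to be counted as bright ones.
5. We will subtract background, apply one detection threshold to every image, and sum the punctate fluorescence in each cell. Cells without detectable puncta will remain in the analysis.
6. We will average the cells within each treatment for each independent experiment, then calculate the fraction of signal lost as 1 minus the bafilomycin mean divided by the DMSO mean. The independent experiment will be the unit of replication.

Staining that depends on acidity should largely disappear with the drug. If that loss is consistent across experiments and the cells remain attached and intact, we will adopt the assay and keep bafilomycin as its routine control.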